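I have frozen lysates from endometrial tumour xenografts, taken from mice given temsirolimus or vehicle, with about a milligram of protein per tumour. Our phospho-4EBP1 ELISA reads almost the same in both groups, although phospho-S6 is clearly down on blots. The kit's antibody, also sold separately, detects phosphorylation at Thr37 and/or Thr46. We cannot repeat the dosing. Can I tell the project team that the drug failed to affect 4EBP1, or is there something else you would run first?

The words "and/or" in that antibody description matter. Protein stripped from two phosphates to one still registers in your ELISA, so accumulation of the single form could conceal a large loss of the double. Direct evidence for such cancellation is narrow, but your remaining material can test it.

The essential job is to measure each form against its own isotope standard by mass spectrometry.

1. Select a protease that spares the epitope and does not cut between the sites. List the predicted masses, with missed cleavages and 79.97 Da for every phosphate.
2. Order heavy synthetic versions of the single and double phosphopeptides, plus an unmodified peptide from elsewhere in 4EBP1.
3. Take 150 µg per tumour through denaturation, reduction, alkylation and digestion. Spike identical amounts of the standards into every digest and clean up on C18.
4. Attach the kit's antibody covalently to magnetic beads and incubate with the digests overnight at 4°C. Its broad recognition now helps by recovering both states. Collect the unmodified peptide with its own antibody beads.
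5. Rinse in PBS, then 10 mM ammonium bicarbonate, then water. Dirty spectra call for an initial buffered 1 M KCl rinse.
6. Release peptides onto a MALDI plate with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid, keeping the spots compact. Identify them by MS/MS, then measure intensities in linear mode.
7. Match each peak to its standard using the label's mass shift. For each form, calculate (endogenous/standard in treated) ÷ (endogenous/standard in vehicle), then divide by the total-4EBP1 fold change.

Repeat captures to gauge technical scatter, and compare missed-cleavage versions wherever you have matching standards. Avoid reading occupancy from peak heights, since recovery and ionisation may differ between states. Give the team two fold changes, and call these sites unresponsive only if both stay near one.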